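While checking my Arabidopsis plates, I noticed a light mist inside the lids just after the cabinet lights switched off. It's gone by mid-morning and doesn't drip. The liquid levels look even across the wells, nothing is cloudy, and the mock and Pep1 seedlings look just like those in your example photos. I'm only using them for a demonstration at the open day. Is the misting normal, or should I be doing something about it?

The misting is normal, and you don't need to do anything about it. When the lights switch off, the thin lids cool faster than the liquid underneath, so water vapour condenses on them. It evaporates again once the cabinet warms up. With no dripping, even liquid levels, clear medium and seedlings that look as they should, your plates are doing fine.

Keep the cabinet settings as they are, and resist opening the lids to wipe them, since that only gives contaminants a way in.

The same mist may appear on the open day if you move the plates into a cooler room. Set them out 30 to 60 minutes early so that the temperature can even out, and keep them away from sunny windows and hot lamps. Bring a spare dry lid to swap on if one stays foggy, as sterility hardly matters by then. Carry the plates level in a tray so that the Pep1 medium doesn't slosh into the mock wells.

For the display, black card underneath makes the pale roots much easier to see, and a hand lens helps visitors compare them. Take a photo the afternoon before, while the lids are clear, so that you have an enlarged version to show when people crowd round the table.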